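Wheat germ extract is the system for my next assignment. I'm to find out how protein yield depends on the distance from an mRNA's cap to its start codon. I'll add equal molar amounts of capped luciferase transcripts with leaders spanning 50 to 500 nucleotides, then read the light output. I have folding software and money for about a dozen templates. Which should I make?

The natural move is to design one unfolded leader and shorten it from the cap. But budding yeast reporters lose about eightfold or twofold over this range depending on design, with twofold coming from a constant cap end plus exclusion of repressive cytosine-rich motifs. Wheat may respond to other motifs, yet any comparable sensitivity would distort my curve.

I'll fix the first 50 nucleotides and start codon context, filling between them with low-folding sequence lacking start codons. I'll also make an unrelated 500-nucleotide version with matching ends. If the longest two give different yields, I'll redesign the series.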